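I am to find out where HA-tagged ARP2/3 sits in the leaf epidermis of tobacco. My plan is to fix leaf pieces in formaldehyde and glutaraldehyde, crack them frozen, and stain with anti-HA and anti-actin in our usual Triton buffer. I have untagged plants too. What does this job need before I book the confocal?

A hasty image could make me call the complex scarce when I had washed it away. In Arabidopsis pavement cells, it washes out during detergent staining unless pre-fixed with the crosslinker MBS, despite resisting 1% Triton in microsomes. Whether tobacco needs this is open, so I'll stain tagged and untagged leaves with and without MBS. Treated pieces get 400 µM for 20 minutes, then aldehydes plus 200 µM MBS, shattering and 0.1% Triton. I'll compare actin-positive cells at identical settings and keep MBS if it raises specific signal.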